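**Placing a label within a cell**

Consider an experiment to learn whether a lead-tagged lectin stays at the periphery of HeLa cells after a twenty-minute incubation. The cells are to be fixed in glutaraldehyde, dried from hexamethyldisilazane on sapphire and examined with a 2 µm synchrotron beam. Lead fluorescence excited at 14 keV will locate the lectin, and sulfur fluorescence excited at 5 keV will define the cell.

A quick overlay could show uptake where none occurred. Such cells can appear to shrink during the 5 keV scan, even after a night under vacuum. If lead is mapped afterwards, lectin on the contracted surface may lie within the earlier outline. Registering on a substrate marker removes a shift but leaves this error intact.

Collect the lead map first and the sulfur map last. Doing so costs little and records the lectin before any 5 keV exposure. The sequence yields usable maps, although its superiority has not been demonstrated. The outline may still contract, which would make internal lectin seem nearer the surface. Using the shortest dwell that gives a clear edge is a reasonable but untested precaution.

Laboratories do not all see the same behaviour, so examine your own preparation. Photograph scanned cells and unexposed neighbours on the stage before and after mapping, and distrust the overlay near the edge of any cell that changes size. Keep sulfur last unless this comparison shows stable dimensions.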